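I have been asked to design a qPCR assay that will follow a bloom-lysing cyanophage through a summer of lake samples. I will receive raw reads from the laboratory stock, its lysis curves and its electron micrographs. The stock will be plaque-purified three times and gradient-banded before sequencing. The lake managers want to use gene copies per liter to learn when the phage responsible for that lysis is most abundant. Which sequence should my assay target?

These reads come from whatever DNA was in the banded preparation, and the lysis curves come from everything in the stock. Neither necessarily represents one phage. Two dissimilar genomes can persist through picking and banding behind one particle shape. That is known from just one cyanophage stock, with cause and frequency unknown. If I simply target the top contig, I could spend the summer tracking a member that doesn't cause the lysis.

I'll confirm that the DNA came from nuclease-treated particles of the assayed stock. Then I'll assemble all clean reads de novo and count complete genomes, each with terminase and structural genes. Mapping back will let me check unmapped reads and consistently mixed bases.

If several genomes appear, I'll test single-plaque lysates and uninfected host with primers specific to each. A positive host would suggest a prophage or contamination.

If one genome cleanly explains the viral reads, I'll design one assay. If several stay together, I'll design one for each and tell the managers that the lysis belongs to the stock.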